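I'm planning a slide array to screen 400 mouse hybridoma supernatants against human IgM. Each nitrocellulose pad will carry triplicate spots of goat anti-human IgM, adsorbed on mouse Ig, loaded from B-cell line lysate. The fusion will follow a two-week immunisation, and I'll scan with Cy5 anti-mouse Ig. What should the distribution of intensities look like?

Your spots will contain an antiserum to one species' protein, bathed in samples that may contain another species' version. Polyclonal reagents often bind both, and a general-purpose label can't distinguish an antibody that is binding from one that is being bound.

Brief immunisation is likely to give plenty of IgM secretors. On ELISA plates, anti-human IgM can catch their product even after mouse Ig adsorption, probably because that material supplies little μ chain. If your slides behave similarly, expect a misleadingly large bright population, some of it signifying only IgM production.

Check by putting irrelevant mouse IgM on a pad without lysate, where glowing spots would show direct capture. Then probe duplicate arrays with fluorescent protein G, which has no affinity for IgM. Print those with F(ab')2 capture antibody, or every goat IgG spot will shine. The false hits should go dark, but weak IgG binders may too, so isotype whatever is positive only with anti-mouse Ig.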